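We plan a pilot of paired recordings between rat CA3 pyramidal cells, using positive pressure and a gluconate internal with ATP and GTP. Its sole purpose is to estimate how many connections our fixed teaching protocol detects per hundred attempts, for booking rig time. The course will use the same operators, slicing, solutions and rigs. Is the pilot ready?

Best answer: Cut axons are no objection, since the course will slice the same way.

Your pipettes do bathe the synapses that they test, and a probe that acts on its target gives an altered baseline. That misleads when the value is taken to describe untouched tissue. In CA3, patching can detect 1% or less where nucleotide-free pipettes or voltage imaging find 4–5%, possibly because spilled ATP and GTP suppress transmission. A claim about native wiring would require testing for that.

But you want the yield of this exact protocol. Any masking will also happen during the course, so it belongs in your estimate. Run the pilot unchanged, divide detected connections by tested directions, and book rig time from that rate, allowing for its sampling uncertainty.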